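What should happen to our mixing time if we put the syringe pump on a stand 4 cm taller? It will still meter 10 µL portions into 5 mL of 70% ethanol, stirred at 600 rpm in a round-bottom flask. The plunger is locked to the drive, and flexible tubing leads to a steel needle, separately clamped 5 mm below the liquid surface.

The obvious worry is siphoning, but a locked plunger lets only the drive set the flow.

Raising a feed source raises a subtler question. At this scale and with good stirring, drops that fall a few centimetres mix five- to eightfold faster, comparable to doubling the speed, probably because they strike hard enough to enter the circulation.

For that to happen, the added height must become free fall. Your liquid travels inside tubing to a submerged outlet that isn't moving, so it enters at the same place and speed as before. Expect the same mixing time, within ordinary scatter. Move the pump and carry on at 600 rpm with your existing settings.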